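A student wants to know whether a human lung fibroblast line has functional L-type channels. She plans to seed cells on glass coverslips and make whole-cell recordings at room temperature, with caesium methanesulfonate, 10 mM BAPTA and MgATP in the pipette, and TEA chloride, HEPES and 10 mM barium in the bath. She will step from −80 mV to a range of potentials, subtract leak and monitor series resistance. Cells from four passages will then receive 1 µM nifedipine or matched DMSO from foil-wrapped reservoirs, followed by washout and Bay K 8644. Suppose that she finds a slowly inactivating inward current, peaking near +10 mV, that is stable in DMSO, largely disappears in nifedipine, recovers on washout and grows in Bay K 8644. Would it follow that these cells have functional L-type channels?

The inference rests on whether anything besides channel block could distinguish the nifedipine recordings from their controls. Elapsed time is the obvious candidate, since calcium channel currents often run down during whole-cell dialysis. But rundown should also appear in matched DMSO, and it would not reverse on washout. The same observations argue against solvent and perfusion artefacts, while monitoring series resistance guards against a changing clamp.

Another conductance could in principle supply the inward current. However, the bath contains no added sodium, and caesium and TEA suppress potassium currents, including those that nifedipine might affect. Chloride leaving the cell would register as inward current, but low internal chloride makes that implausible near +10 mV, and BAPTA limits calcium-activated conductances. T-type channels pass barium, but they inactivate quickly, peak at more negative potentials and are not expected to grow in Bay K 8644. An error in leak subtraction would hardly respond in opposite directions to an L-type antagonist and agonist.

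Her conditions do affect comparison with textbook voltages. The methanesulfonate solution creates a junction potential of roughly 10 mV, and 10 mM barium shifts gating relative to physiological calcium. Barium also removes most calcium-dependent inactivation, so the slow decay is weak evidence alone. None of this explains away the drug responses, which carry the identification. A small residual current in nifedipine is unsurprising too, because block is weaker from a holding potential of −80 mV. Finally, the current is present before Bay K 8644 is added, so the channels do not need an agonist to open.

Yes, those results would show, with high confidence, that this line has functional L-type channels under her culture and recording conditions. Which subtype is present, and how much calcium it admits in an undisturbed fibroblast, are separate questions that her claim does not depend on. The risk of misidentification is low, and she should go ahead as planned.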